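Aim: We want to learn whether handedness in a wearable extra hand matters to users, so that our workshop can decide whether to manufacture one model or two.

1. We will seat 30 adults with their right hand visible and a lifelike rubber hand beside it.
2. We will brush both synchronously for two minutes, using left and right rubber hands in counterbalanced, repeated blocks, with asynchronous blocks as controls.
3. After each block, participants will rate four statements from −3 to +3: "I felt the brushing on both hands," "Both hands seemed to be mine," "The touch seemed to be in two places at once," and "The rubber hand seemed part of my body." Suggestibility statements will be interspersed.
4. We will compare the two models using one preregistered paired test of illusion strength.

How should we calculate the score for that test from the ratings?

The four statements do not all have to rise together as the illusion strengthens, so I hesitate to average them. Two ask whether the rubber hand belongs to the participant, and two ask where the touch seems to be. For a workshop choosing between one model and two, belonging is the more direct concern.

"The touch seemed to be in two places at once" troubles me most. Someone who accepts the extra hand could agree, but so could someone who rejects it and simply sees one brush while feeling another. A mismatched left hand might even make that separation more noticeable. Subtracting asynchronous ratings would not reliably fix this, because only synchronous strokes happen "at once." "I felt the brushing on both hands" is better, although referred touch can still occur without ownership. Including these items risks diluting a real difference between the models.

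I also wonder whether a very strong illusion could lower agreement with "Both hands seemed to be mine," if the rubber hand displaced the real one. That seems unlikely here, since the real hand stays visible and is being brushed. Keeping both is also exactly what an extra hand should achieve, so this item usefully complements "The rubber hand seemed part of my body."

Two minutes should be enough for most responsive people to approach a steady impression, and I see no reason to lengthen it. Counterbalancing deals with order, while the paired design and asynchronous blocks remove much of the general tendency to agree. I would leave the suggestibility statements out of the score, since subtracting them as well would add noise.

I would therefore preregister the mean of the two ownership statements. For each participant and model, average it across repeated blocks and subtract the asynchronous mean from the synchronous mean. Then compare the resulting right-hand and left-hand scores in the single paired test, reporting the touch items descriptively. I am fairly confident this is the most interpretable score. My one precaution is to specify beforehand how large a difference would justify a second model and judge the confidence interval against it, because a nonsignificant result from thirty people would not establish that one model is enough.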